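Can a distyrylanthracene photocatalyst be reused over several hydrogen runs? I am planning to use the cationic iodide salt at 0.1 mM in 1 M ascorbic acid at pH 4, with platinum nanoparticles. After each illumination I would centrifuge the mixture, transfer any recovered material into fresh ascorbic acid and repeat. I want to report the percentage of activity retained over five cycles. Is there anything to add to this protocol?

Add sodium iodide, starting with the first cycle. At your concentration this dye is soluble in 1 M ascorbic acid and gives no detectable hydrogen. You would have neither a starting rate nor dye aggregates to spin down. With 25 mM NaI it assembles into the active catalyst, which is also more resistant to bleaching.

I would do it this way.

1. Combine the dye and donor at your planned concentrations with about 8 µM platinum as 3 nm particles. Include 25 µL of 1 M NaI for every mL of final mixture, and mix fast.
2. Check under ultraviolet light that it glows much more strongly than a vial given water in place of the salt.
3. Purge with nitrogen, stir under white light at 100 mW/cm² and measure hydrogen after a fixed time.
4. Centrifuge, and measure the dye left in the supernatant. I cannot promise that these aggregates pellet completely, and this tells you how much you lose. Check for lost platinum too if you can, since small particles may stay suspended.
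5. Resuspend in fresh donor that already contains 25 mM NaI, and put the same salt in any wash. Plain ascorbic acid could redissolve the material, which you might mistake for degradation.
6. Check glow and scattering again, purge and repeat the illumination. Retained activity is 100 times the hydrogen from that cycle divided by the hydrogen from the first.

Do not heat the suspension to redisperse or regenerate it. Bringing these aggregates to 95 °C and cooling them overnight makes hydrogen output fall about tenfold, which would swamp the change you want to measure.

If a later cycle is weak, look at dye recovery and aggregation before blaming light damage. For your five cycles, make one batch of donor containing 25 mM NaI and use it for every wash and refill.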